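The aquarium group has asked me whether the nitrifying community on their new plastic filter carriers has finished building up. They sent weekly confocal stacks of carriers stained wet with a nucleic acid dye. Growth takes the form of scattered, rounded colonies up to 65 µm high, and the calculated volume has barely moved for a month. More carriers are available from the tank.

I cannot yet tell whether growth has stopped or the images have stopped registering it. Compact colonies may stain only around the rim, however widely scattered they are, leaving added cells uncounted. I do not know whether this community does that, so I will reslice each week's biggest colonies in XZ and YZ. Dark middles would make the volumes lower bounds, although fading light or real holes could produce them too.

What will settle it is measuring the same carriers another way. For the next several weeks I will snip each sampled carrier in half, image one side, and strip the other by about three minutes of sonication in filtered tank water, followed by scraping and rinsing. I will count cells by flow cytometry, checking that clumps have dispersed, and measure total ATP minus ATP in a 0.1 µm filtrate. Concentration times pooled volume, divided by stripped area, gives the surface load.

If those loads climb while hollow colonies give a constant volume, I will tell the group that biomass is still increasing.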